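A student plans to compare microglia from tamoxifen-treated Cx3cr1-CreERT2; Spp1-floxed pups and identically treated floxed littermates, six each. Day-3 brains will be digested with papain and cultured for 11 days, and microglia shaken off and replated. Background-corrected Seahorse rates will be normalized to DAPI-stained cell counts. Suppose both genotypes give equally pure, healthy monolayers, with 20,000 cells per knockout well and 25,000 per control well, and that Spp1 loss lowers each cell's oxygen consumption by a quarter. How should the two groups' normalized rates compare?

Let's start with what the instrument sees, which is oxygen consumption per well. If we call a control cell's rate 1, a control well gives 25,000 units. A knockout well has 20,000 cells running at 0.75, so it gives 15,000 units, or 60% of control. Dividing each by its own count takes us back to 0.75 and 1.

Could the density difference spoil that division? We would need crowding to change each cell's respiration substantially, or the sparser wells to sink into background. With healthy monolayers only 20% apart, at ordinary densities for the small Seahorse wells, neither is likely to shift the ratio much.

We should also ask whether DAPI counts the cells that were respiring. To erase the effect, we would have to lose a quarter of the knockout cells between measurement and counting while keeping all the controls. Nothing here suggests that, and equal losses would cancel. Since we count nuclei in equally pure cultures, differences in cell size or contaminating astrocytes won't distort the denominator either.

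So we expect the normalized knockout rate to be about 75% of control, or 25% lower. Normalization removes the cell-number contribution to the raw 40% deficit and leaves the true per-cell difference.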